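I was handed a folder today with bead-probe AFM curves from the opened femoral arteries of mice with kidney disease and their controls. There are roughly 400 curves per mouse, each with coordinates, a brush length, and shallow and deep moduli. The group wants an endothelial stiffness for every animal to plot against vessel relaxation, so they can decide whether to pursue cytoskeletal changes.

Excised endothelium mixes coated and uncoated sites, and uncoated ones fit as misleadingly stiff cells with fictitious short brushes. If I pool, coat loss could pass for cytoskeletal stiffening.

I'll first sort the curves with a two-Gaussian mixture on log deep modulus and log length. Long, soft sites keep their length and deep modulus. Short, stiff sites get only their shallow modulus. Then I'll plot relaxation separately against each class's geometric mean modulus, the coated fraction and coated-site length. The sorting is only lightly validated, so I want to see distinct clusters and contiguous patches.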